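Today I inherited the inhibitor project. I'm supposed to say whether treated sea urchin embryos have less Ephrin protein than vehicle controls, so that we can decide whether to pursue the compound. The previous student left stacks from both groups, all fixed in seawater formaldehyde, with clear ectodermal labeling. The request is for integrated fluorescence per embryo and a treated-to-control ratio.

My ratio would omit most of the signal. It normally sits on basal cytonemes, which routine formaldehyde and methanol lose even when the ectoderm looks fine. Ligand moving onto those projections could masquerade as a decrease.

I'll repeat the treatment and fix both groups identically, well drained, for 20 minutes in cytoskeleton-stabilizing PEM fixative. My starting mix is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Once phalloidin confirms preservation, I'll integrate over the ectoderm plus at least 15 µm beneath it.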